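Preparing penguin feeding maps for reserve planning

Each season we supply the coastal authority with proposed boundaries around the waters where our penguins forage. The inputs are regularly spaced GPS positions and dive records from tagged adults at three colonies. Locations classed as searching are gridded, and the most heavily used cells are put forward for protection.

A quick map can omit waters where penguins search widely, because a model with one search state may label them travel corridors.

1. Fit pooled hidden Markov models both with search and transit and with focused search, broad search and transit. Pooling keeps labels comparable.
2. Overlay the decoded routes. Prefer three states only if sinuous stretches separate coherently from direct travel, since fit scores favour extra states.
3. Recalculate every bird's combined search, because undercounting is uneven and could shortchange a colony.
4. Draw boundaries from the retained model, marking them as putative foraging areas because movement does not prove feeding.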